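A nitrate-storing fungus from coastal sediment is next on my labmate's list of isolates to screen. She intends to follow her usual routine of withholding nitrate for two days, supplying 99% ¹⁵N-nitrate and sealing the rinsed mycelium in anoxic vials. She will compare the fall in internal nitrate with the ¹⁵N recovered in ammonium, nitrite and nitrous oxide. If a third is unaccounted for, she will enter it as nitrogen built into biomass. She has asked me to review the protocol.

Labeled products arise from whatever mixture of nitrate the cells hold, and a well-mixed store gives products with about its own ¹⁵N fraction. Any unlabeled nitrate is consumed too, but its products go uncounted and look like assimilation. In the marine diatom Skeletonema marinoi, starvation and reloading with nearly pure tracer can leave the store only about half labeled. That finding does not settle the matter for a fungus, so she should treat her store's labeling as unknown.

The protocol needs three time-zero samples from each loading, washed in nitrate-free NaCl solution of matching salinity, pelleted and frozen at -20°C. She should measure total nitrate by NOx analyzer and ¹⁵N-nitrate by the cadmium/sulfamic acid assay, alongside a standard of known enrichment. The ratio of labeled to total nitrate is f.

A value matching the tracer would leave her gap intact, whereas a value near two-thirds would account for all of it. I recommend that she divide the ¹⁵N in each product by her measured f and investigate only the remaining shortfall as possible assimilation.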